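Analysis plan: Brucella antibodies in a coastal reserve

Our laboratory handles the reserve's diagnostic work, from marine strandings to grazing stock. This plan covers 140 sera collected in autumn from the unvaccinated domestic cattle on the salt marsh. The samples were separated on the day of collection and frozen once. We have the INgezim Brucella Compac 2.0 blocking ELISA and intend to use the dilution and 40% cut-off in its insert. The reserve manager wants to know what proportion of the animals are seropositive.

The first decision is whether the insert's settings apply to these animals. A blocking ELISA counts anything that hinders the kit's antibody as inhibition, which can mislead when the kit is borrowed for another species. Dolphin serum, for example, gives false positives at the livestock dilutions and is provisionally tested at 1:20, with verification against known-negative and culture-positive sera.

These samples come from cattle, a species for which the dilution and cut-off were established. We will therefore follow the insert without a new titration. Extra dilution would depart from the validated procedure and could hide weak antibody responses.

1. We will thaw and mix each serum, match it to its ear tag, and record any hemolysis.
2. We will test samples in duplicate at the dilution specified for bovine serum, with the kit's positive and negative controls on every plate. Incubation, washing and reading will follow the insert.
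3. We will accept a plate only if its controls meet the manufacturer's criteria, and repeat it otherwise.
4. We will calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density), using the means of the duplicate wells.
5. We will classify samples at the 40% cut-off and retest any whose duplicates fall on opposite sides of it.
6. We will divide the number of positive animals by the number with valid results and report this apparent seroprevalence with a 95% confidence interval.
7. We will refer positive animals promptly to the veterinary authority for confirmatory testing, because antibodies indicate exposure and do not prove current infection.

The report will state the species, kit lot, dilution and cut-off, and its conclusions will apply to the sampled herd.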